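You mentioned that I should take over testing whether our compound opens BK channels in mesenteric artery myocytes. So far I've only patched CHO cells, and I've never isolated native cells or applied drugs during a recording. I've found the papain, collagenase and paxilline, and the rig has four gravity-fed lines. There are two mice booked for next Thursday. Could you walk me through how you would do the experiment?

I'd record whole-cell currents and ask whether paxilline abolishes the compound's effect. Isolation is the hard part, so use the first mouse to adjust digestion before starting the second.

1. Before Thursday, practise switching solutions on CHO cells. Match the lines at 1 to 2 mL/min, clear bubbles and time the exchange with dye. Check that you have DTT and BSA.
2. Make bath containing (mM) 134 NaCl, 6 KCl, 2 CaCl2, 1 MgCl2, 10 glucose and 10 HEPES, pH 7.4. For isolation, omit calcium and add 1 mg/mL BSA. For the pipette, use 140 KCl, 1 MgCl2, 10 HEPES, 5 EGTA and calcium calculated to give 300 nM free, pH 7.2.
3. Pin the mesentery in ice-cold isolation solution and strip fat from second- and third-order arteries, which have thicker walls than veins.
4. Digest at 37°C in 0.5 mg/mL papain with 1 mg/mL DTT for about 20 minutes, then 1 mg/mL collagenase with 0.1 mM calcium. Remove portions at 5, 8 and 11 minutes, since enzyme lots vary.
5. Rinse three times in cold solution and triturate gently with a fire-polished pipette. Keep cells on ice and use within five hours.
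6. Let cells attach for 15 minutes before perfusing. Patch relaxed, spindle-shaped ones with 3 to 5 MΩ pipettes. Hold at −60 mV and step to +60 mV for 200 ms every ten seconds, watching series resistance. BK current is outward and noisy.
7. Fill the lines with vehicle, compound, 1 µM paxilline and compound plus paxilline, matching DMSO at 0.1% or less. Record a stable baseline, compound, washout, paxilline and the combination, allowing about five minutes each.

An opener should increase current reversibly, but not in paxilline. Include vehicle-only recordings for drift, and replace the coverslip and rinse the chamber after paxilline, which lingers.

Rounded, fragile cells usually mean overdigestion, while intact tissue needs longer. A few good recordings would make Thursday a success, but plan on about five mice for a conclusion.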